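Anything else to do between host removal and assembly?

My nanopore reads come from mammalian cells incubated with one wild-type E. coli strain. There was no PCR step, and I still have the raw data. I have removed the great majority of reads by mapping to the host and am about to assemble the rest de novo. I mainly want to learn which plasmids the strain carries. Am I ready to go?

Best answer: Screen for Dam methylation first. Your leftovers will include host repeats, which can masquerade as plasmids and snarl the chromosome. Only the bacterium has Dam, and you can detect its mark without a bacterial reference.

Rerun the basecaller with 6-methyladenine detection and preserve the MM/ML tags. Keep leftover reads having three or more confident Dam-site calls (probability over 0.8 or under 0.2), at least half of them over 0.8. That is just a starting guess, so tune it until hardly any known host reads qualify, then assemble.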